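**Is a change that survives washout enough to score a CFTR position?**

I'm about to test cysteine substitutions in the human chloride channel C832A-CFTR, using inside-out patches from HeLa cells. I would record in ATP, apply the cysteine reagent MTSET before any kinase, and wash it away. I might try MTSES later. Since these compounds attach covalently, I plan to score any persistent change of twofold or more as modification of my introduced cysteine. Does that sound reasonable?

**Best answer**

No, because persistence doesn't tell you where the reagent acted. In your very system, unphosphorylated C832A-CFTR with nothing added to its sequence rises two- to threefold in MTSET and stays up after washing. It would pass your test. MTSES at 50 µM also has a lasting effect on it, a strong inhibition.

This isn't seen equally in every lab, so run a few parent patches with reagent and a few with vehicle before setting any threshold. Then use the same sequence for every construct:

1. Collect more than three minutes of baseline in 1 mM ATP.
2. Perfuse 50 µM MTSET until the current is steady.
3. Rinse with ATP solution.
4. Activate with 75 nM protein kinase A.
5. Subtract leak, and report the treated current relative to both the baseline and the activated plateau.

If your parent ignores MTSET, a doubling may well be site-specific. Check MTSES separately, and switch reagent or background if it flattens the parent's current. Replace your fixed cutoff with the requirement that a mutant clearly differ from the parent handled the same way.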